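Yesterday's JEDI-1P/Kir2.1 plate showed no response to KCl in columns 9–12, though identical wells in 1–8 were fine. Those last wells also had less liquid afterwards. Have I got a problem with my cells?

Your cells are probably fine. Low volume and no response in the same four columns suggest that the KCl never arrived, because the reservoir ran low, the tips or lines drew air, or the dispense program stopped at column 8.

Check the plate map and dispense log first. If you still have the plate, measure a few wells from each side with a pipette. A shortfall close to your addition volume all but settles it. Then look at the raw traces, where normal baseline fluorescence without an addition artefact also supports a missed dispense.

If the baseline was already abnormal, those wells may have been over-aspirated or left dry during washing, so look for missing or rounded cells. In that case, raise the aspiration height and wash fewer columns at a time. Evaporation is less likely, since it usually affects the whole perimeter.

Before repeating, run the same program with dye into a spare plate. Prime the lines or reseat the tips, and load enough KCl to cover the dead volume plus about 20% extra. Dispense from column 12 backwards if you can, so that a dwindling supply would show up at the other end. If any wells stay flat, add KCl by hand and reread them. A drop in JEDI-1P fluorescence confirms that the cells work and delivery is at fault.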